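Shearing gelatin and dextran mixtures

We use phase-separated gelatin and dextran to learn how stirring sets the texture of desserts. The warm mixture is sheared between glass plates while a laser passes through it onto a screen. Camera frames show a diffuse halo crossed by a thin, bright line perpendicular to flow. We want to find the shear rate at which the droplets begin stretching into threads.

Threads can produce this line, but so can the glass or optics, even between crossed polarizers. Establish its source first.

1. Image the empty cell with the measurement's beam position, polarizers, exposure, and gain, so that the frames are comparable.
2. Repeat at several rotations of the lower plate, and preferably the upper. This matters most, because each rotation puts different glass in the beam and one clean blank can miss a streak.
3. If a line appears, clean the optics or find a clear plate position, then remeasure. This recovers data that masking would lose.
4. Mask persistent artifacts using fixed sectors sized from the blanks, and treat those pixels as missing. Subtracting one blank is unreliable when the line varies with plate angle.
5. Only then plot intensity against azimuth, in a fixed ring outside the beam stop, since stray streaks exaggerate elongation.
6. Keep any line that is absent from all blanks, survives cleaning and reloading, and responds reproducibly to shear. Its onset can reasonably be read as droplet stretching.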